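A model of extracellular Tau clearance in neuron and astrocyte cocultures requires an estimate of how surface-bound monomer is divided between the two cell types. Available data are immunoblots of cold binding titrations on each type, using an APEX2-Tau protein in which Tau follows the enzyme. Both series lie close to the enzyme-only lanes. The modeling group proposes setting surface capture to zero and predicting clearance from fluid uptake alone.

**Status of the inputs.** Surface capture will be treated as unknown. The probe has a bulky enzyme on Tau's N-terminus, an arrangement that can prevent cell binding although the heparan sulfate-binding repeats remain. Entering zero could build a defect of the reagent into every clearance prediction.

**Required measurement.** The existing protein, a C-terminal fusion and free APEX2 will first be compared on neuroblastoma cells in an equimolar series from 50 to 800 nM. Incubations will last 30 minutes at 4 °C in serum-free medium, ending with cold washes and immunoblotting against inputs. Net binding, B, equals fusion signal minus free enzyme signal. The fusion with dose-dependent B, expected to be the C-terminal one, will be used to remeasure both cell types. Two flat curves will trigger an untagged Tau assay.

**Model input.** With B expressed per cell at a common dose and n denoting cell number:

Astrocyte share = n(astrocyte) × B(astrocyte) / [n(astrocyte) × B(astrocyte) + n(neuron) × B(neuron)].

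**Caveat.** N-terminal masking is an inference from limited evidence, so we will cross-check this share with untagged monomer.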